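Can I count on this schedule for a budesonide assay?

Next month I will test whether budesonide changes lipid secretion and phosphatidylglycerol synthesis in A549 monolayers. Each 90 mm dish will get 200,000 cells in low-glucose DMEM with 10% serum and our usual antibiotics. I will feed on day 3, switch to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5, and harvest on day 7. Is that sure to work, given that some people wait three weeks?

You can rely on that timing for the conditions you describe. Unsplit A549 cells grown that way release the most lipid per unit protein at around one week, and days 4 to 7 are the right window for phosphatidylglycerol. Waiting three weeks would give you a mature-looking layer with weaker secretion, little phosphatidylglycerol synthesis and a lot of dying cells.

The schedule gives you a sound baseline, though it cannot promise a budesonide effect. At harvest, divide both the secreted lipid counts and the cellular phosphatidylglycerol counts by cell protein. Add an unlabelled well per treatment for annexin V and propidium iodide, so that lipid escaping from dying cells isn't credited to the drug as secretion.

The peak is not guaranteed to fall on the same day if you alter the density, use high glucose, feed daily, keep serum throughout or drop the antibiotics. Day 7 would then be a starting point. Your plan makes none of those changes, so add the viability wells and run it as written.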